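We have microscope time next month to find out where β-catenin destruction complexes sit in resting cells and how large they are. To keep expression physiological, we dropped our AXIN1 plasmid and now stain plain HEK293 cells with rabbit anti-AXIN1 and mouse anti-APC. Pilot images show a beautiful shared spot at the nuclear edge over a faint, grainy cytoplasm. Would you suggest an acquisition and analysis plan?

Reserve a channel for E1B-55k. Dropping the plasmid leaves this adenoviral protein in place, and in HEK293 it clusters the cell's own AXIN1, APC, DVL2 and tankyrase, typically into one perinuclear mass measuring 1–4 µm. Measuring that would inflate your size estimate and hide dispersed complexes. Not every lab sees it clearly, and your spot's location is not diagnostic, so verify it directly.

Use a directly conjugated E1B-55k antibody to avoid a host clash, and collect z-stacks. Set its threshold on cells without the protein, segment the volume, and fill holes so that each shell includes its interior. Report AXIN1/APC objects overlapping this mask as E1B-associated. Leave them out when thresholding the grainy cytoplasm, which may hold complexes too small to resolve.

In parallel, prepare control cells and two independent E1B-55k siRNA knockdowns, checked by immunoblot after about 72 hours. An E1B-dependent spot should become much rarer. Record aggregates, other foci and diffuse signal in at least 100 cells per group.

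Finally, confirm your sizes and locations in an unrelated line that has intact WNT signaling and lacks E1B-55k.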